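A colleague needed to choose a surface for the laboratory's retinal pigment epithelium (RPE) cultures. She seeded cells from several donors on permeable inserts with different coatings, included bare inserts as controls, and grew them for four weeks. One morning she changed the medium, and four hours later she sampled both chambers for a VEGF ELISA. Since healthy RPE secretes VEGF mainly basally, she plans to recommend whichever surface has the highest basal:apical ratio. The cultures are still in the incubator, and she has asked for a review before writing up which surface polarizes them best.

The recommendation should rest on where a membrane protein sits in these cells. On coated inserts, four hours of VEGF collection can give a flat or reversed ratio even when the epithelium is properly polarized. Her score could therefore favor the bare controls and discard a good coating. Trapping of VEGF beneath the cells and insufficient time for apical clearance are possible reasons, although neither is established.

She can use the remaining cultures to measure bestrophin-1 (BEST1), which belongs in the basolateral membrane.

1. She should confirm that all groups are about 28 days old and in matched serum, then record transepithelial resistance without imposing a pass mark.
2. She should fix the membranes in 4% paraformaldehyde for 30 minutes and save a piece of each for ZO-1 and actin staining.
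3. The remainder goes through 10% and 20% sucrose for 30 minutes each, then 30% overnight at 4 °C, before being embedded and cut into 10 µm frozen cross-sections.
4. She should stain BEST1 and nuclei, image at about 63×, and outline the apical and basolateral signals separately.
5. The polarity index is (summed basolateral fluorescence ÷ basolateral signal area) ÷ (summed apical fluorescence ÷ apical signal area). A value above one indicates correct polarity.
6. She should rank surfaces by their mean index across donors. Differences within donor variation count as a tie, to be settled by resistance, epithelial morphology and culture success.

Her chosen surface should also show continuous junctions, circumferential actin and few mesenchymal cells. If she wants VEGF as supporting evidence, she should collect for about 24 hours before fixation and multiply each concentration by its chamber volume. Even that longer collection is not proven to remove coating effects, so it should not overturn the BEST1 ranking on its own.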